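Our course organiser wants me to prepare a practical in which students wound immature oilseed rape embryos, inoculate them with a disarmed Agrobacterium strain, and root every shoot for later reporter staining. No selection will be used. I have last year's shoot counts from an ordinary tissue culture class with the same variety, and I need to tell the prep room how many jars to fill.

I should rehearse the actual class treatment, with wounding and live inoculum together, and calculate jars from that. Discounting last year's counts would assume that inoculation can only cost shoots. Immature camelina embryos give me reason to doubt this, because once pricked they can make over twice as many shoots if also inoculated, although intact ones gain little or nothing.

That is a tentative result in another species. Our variety may well suffer from infection, so I have to find both the direction and the size myself.

I will plate three dishes of 20 for each of four treatments: neither step, wounding, inoculation, and both. Another set will be wounded and dipped in bacteria-free inoculation medium to check the effect of handling. All will get Timentin after co-cultivation, and none will get selection. If I have to cut back, the combined treatment stays.

The jar count will be class embryos multiplied by that treatment's shoots per starting embryo, divided by shoots per jar. I will have students recount during elongation before the prep room pours anything.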